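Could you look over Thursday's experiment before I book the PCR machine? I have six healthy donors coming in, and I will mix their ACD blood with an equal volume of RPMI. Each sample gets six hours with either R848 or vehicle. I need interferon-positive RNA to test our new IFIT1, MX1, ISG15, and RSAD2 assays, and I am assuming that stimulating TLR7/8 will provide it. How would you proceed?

I would proceed as you propose. Receptor-based predictions can fail in six-hour ACD blood with oligonucleotides such as CpG-C and ORN-8L, which tend to give IL-1/NF-κB inflammation without the interferon seen in isolated mononuclear cells. Your agonist, R848, is a small molecule and, like R837, does induce interferon in this matrix.

Normalize your four targets to reference genes, compare each donor with their own vehicle well, and count twofold or greater increases as induction. Expect inflammation alongside the interferon. Whole-blood findings differ between groups, so confirm induction in your first donor's RNA.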